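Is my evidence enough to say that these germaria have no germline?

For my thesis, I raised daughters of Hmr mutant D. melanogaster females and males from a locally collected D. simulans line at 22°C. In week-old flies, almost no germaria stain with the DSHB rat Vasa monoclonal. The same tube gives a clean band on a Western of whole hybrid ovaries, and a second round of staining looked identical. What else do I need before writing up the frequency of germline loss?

Dark germaria and a good Western band can arise together when the two parental Vasa proteins appear at different stages. In this type of hybrid, only simulans Vasa has been detected from the germarium through stage 3, with melanogaster Vasa arriving afterward. Your monoclonal binds only the melanogaster form. Older chambers can thus supply your band while early germ cells remain invisible, however often you repeat the stain.

The essential fix is to recount with an antibody that recognizes both forms. Test a rabbit polyclonal on germaria from each parental stock, then use it together with the monoclonal on hybrids, choosing exposures that capture dim germaria. Among polyclonal-positive germaria, the proportion lacking monoclonal signal estimates what you have been missing. This check matters because the delay is thinly documented, and your strain, temperature and age could behave differently.

Many germaria will probably prove truly empty. Support those calls by showing Traffic jam-positive somatic cells without alpha-spectrin-labeled spectrosomes or fusomes. In the thesis, give the occupied fraction of all scored germaria, the antibody used and your criteria for including ovaries.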